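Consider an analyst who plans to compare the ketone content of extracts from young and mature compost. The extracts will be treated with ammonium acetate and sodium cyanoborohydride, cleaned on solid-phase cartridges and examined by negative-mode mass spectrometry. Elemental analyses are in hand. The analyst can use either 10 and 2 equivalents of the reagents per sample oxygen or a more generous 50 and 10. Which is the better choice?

The smaller dose is the better starting point. Generosity seems to guarantee complete labeling, but signal after cleanup reflects recovery as well as yield. In a river reference material, the larger dose can roughly halve the nitrogen-containing signal, for unknown reasons, so an overdose resembles an underdose. For compost this is only a risk, and one dose series checks it. Run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents, comparing signal and extracted nitrogen per carbon. Adopt the lowest dose that gives the maximum, choosing 50/10 only if it actually does better.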